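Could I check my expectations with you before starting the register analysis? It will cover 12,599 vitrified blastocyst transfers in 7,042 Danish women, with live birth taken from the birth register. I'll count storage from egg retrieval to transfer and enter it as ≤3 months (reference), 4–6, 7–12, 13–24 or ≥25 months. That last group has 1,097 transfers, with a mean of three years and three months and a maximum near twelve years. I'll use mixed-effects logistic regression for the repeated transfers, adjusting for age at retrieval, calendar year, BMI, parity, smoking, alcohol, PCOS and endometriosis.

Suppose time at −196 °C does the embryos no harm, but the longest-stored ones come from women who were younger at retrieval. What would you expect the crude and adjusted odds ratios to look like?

Live birth depends strongly on the egg's age at retrieval, so with harmless storage your categories will mostly reflect whose embryos end up in them. Your model adjusts for the right age.

Pooling everything beyond two years could dilute a decline confined to very long storage. Under your assumption, though, there is no decline to hide, and categorising cannot create one. It only limits what you can claim about the few embryos stored for a decade.

Transfer order could also imitate a storage effect, because the best blastocysts go first and later transfers often follow failures. Conversely, women returning after years often have a child from the same batch, which signals good prognosis. These influences partly offset each other in the longest group, and all the embryos were good enough to freeze, so I would expect modest residual shifts. Adding transfer number as a sensitivity analysis would help you size them.

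Expect a crude odds ratio somewhat above 1 for ≥25 months, roughly 1.1–1.3 if those women were a few years younger. Adjustment, chiefly for age at retrieval, should bring it towards 1, with the other categories also near 1, intervals probably spanning 1 and no consistent trend. The crude advantage would reflect younger eggs.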